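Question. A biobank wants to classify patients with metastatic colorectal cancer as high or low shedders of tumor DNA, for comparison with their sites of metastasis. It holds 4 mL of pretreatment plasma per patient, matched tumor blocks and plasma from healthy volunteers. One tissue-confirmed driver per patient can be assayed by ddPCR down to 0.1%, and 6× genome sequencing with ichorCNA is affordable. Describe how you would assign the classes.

Model answer. The low class would be defined by a failure to see something, so its membership depends on how each method fails. A test of one feature can miss an abundant source in which that feature is absent or unreadable. An estimate pooled from many features avoids that dependence, but may stop following the true amount when the signal is weak.

Classifying by ddPCR alone could therefore label heavy shedders as low. Its detection limit applies to one locus and does not bound tumor fraction. Heterogeneity, clonal evolution and assay failure are all unproven explanations for such misses. Classifying by ichorCNA's nominal 3% limit risks the opposite error, because some datasets plateau near 5%, even at 6× with low-purity settings. Many others reach zero with tumor DNA still present. Mixing the classes could obscure a real association with metastatic site.

I would run both assays on everyone and measure the local floor before choosing a boundary. For this I would use volunteers left out of the reference panel, together with patient plasmas independently known to have low burden, since volunteers alone may understate it. The boundary would lie clearly above that floor. Samples on a plateau would receive no numerical estimate, and zeros would not be called tumor-free. A ddPCR-negative patient well above the floor would count provisionally as a high shedder, subject to agreement between the plasma and tumor block copy number profiles.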